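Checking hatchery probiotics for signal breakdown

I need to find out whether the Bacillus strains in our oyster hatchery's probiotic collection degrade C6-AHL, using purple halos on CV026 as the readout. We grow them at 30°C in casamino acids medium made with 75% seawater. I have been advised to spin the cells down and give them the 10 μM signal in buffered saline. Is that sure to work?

Yes, it removes interference from the medium, and it is a procedure that has found genuine degraders. Without it, a day in your medium can leave C6-AHL giving no halo even when no cells are present. Every strain could then appear active. Nobody has established why this happens, but you do not need the reason to benefit from removing the medium. The buffer assay has not been compared directly with incubation in medium, and it is not guaranteed to catch every active strain.

Proceed as follows.

1. Grow each strain for 24 hours in your usual medium, which remains suitable for growth.
2. Pellet the cells and remove the liquid.
3. Resuspend the pellet in 0.5 mL of 1× phosphate-buffered saline (PBS) containing 10 μM C6-AHL.
4. Prepare a control of the same PBS and AHL without cells, and handle it identically throughout.
5. Shake all tubes overnight at 30°C.
6. Spin again and test the supernatants on CV026.
7. Examine the control before anything else. Score the strains only if it gives a strong purple halo. If it is faint or blank, check the AHL stock, the buffer and the biosensor, then repeat the run.
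8. In a valid run, record strains that remove the halo as candidates.

A strain that leaves the halo intact may still make a degrading enzyme, because anything already secreted was thrown away in step 2. You can assay culture supernatant for such enzymes if two conditions are met. AHL incubated in cell-free medium must give a strong halo in that run, and the samples must stay below about pH 7.5, since a sterile control cannot reveal alkalinity caused by growth.

Otherwise, stay with PBS. Report the negatives as having no activity detected in pelleted cells, and take the candidates forward for confirmation.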